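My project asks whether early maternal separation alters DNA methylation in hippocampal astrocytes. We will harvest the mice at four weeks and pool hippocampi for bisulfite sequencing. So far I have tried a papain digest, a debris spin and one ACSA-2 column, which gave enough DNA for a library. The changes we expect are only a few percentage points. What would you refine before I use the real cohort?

Most people would add another ACSA-2 column. That washes away unlabelled cells, but juvenile oligodendroglia probably bind the beads themselves and would be captured again. They can approach a third of a forebrain preparation. Because they have their own methylation pattern, a modest shift in their share could produce your entire expected effect.

Remove them before labelling astrocytes. Following debris and red cell removal, block Fc receptors for 10 minutes, then add the datasheet amount of anti-O4 beads for 15 minutes, both at 2–8°C. Wash, pellet and load in 500 µL onto a rinsed MS column in the magnet. Collect everything that runs through, including three 500 µL rinses. Pellet these cells and carry out ACSA-2 selection over two new columns.

Purity may climb from about 60% to about 85%, but the evidence is slim and hippocampus needs its own test. Divide a practice digest, deplete half, and compare yield, viability, ACSA-2 and O4. Aim for no more than roughly 5–10% O4-positive cells in both separated and control animals, repeating the depletion if necessary.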